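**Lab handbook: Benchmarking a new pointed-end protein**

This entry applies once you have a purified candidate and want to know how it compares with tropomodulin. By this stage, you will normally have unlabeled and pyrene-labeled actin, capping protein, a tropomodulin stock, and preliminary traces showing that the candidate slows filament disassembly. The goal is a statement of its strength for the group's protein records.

Most newcomers first refine the disassembly curve and record its midpoint as the affinity. That can misclassify a good capper, because stopping growth may require over a hundred times less protein than slowing shrinkage.

1. **Start with growth.** Incubate the candidate with 0.8 µM F-actin and 8 nM capping protein. Add 2 µM monomeric actin (8% labeled) in polymerization buffer and fit the initial slope. Capping protein closes barbed ends, so the signal reports pointed ends.

2. **Cover low nanomolar through micromolar doses.** This choice matters most, since a series built around the disassembly midpoint may show only a plateau. Extend it until points flank the transition.

3. **Measure shrinkage independently.** Polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein and incubate with the candidate. Dilute below about 0.6 µM, the pointed-end critical concentration, so that filaments shorten. Fit a single exponential.

4. **Put tropomodulin through both assays.** Its two midpoints should be similar, around 0.1 to 0.2 µM, which anchors your comparison.

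5. **Fit each titration.** Divide rates by the candidate-free rate to put them on one scale. Use r = 1 − A·c/(K + c), with relative rate r, concentration c, maximal inhibition A, and midpoint K.

6. **Exclude other causes.** Tens of nanomolar protein cannot sequester 2 µM actin, but check monomer binding by sedimentation velocity and confirm normal barbed-end growth by single-filament microscopy. Test high doses for nucleation, because new barbed ends can hide inhibition.

7. **Test cooperation if relevant.** Repeat step 3 with fixed, partly inhibitory tropomodulin. A lowered midpoint suggests cooperative binding, while added protection alone suggests coexistence.

8. **Record both values.** Enter the growth midpoint as an apparent Kd, since true affinity requires direct binding data, and the shrinkage midpoint as an IC50. Never calculate one from the other. Their divergence is documented for only one family in vitro.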